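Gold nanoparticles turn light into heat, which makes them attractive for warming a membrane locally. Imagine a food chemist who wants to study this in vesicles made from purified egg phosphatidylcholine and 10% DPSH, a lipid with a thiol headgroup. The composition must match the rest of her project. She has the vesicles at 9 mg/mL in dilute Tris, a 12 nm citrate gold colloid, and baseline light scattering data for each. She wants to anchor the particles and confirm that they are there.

Think about what an approaching particle encounters. Its citrate coat is negative, and so is the membrane, thanks to the phosphate on DPSH. With little salt present, it is turned away before a gold–sulfur bond can form. Stirring alone therefore leaves mostly free gold.

Since she cannot add a cationic lipid, she should make the membrane positive temporarily. She titrates the liposomes with 1 M HCl until their zeta potential is above zero, which may take a pH near 2. The acid goes into the liposomes, because gold acidified alone aggregates within minutes. For 220 µL of stirring colloid at roughly 1 mM gold atoms, she adds 100 µL of liposomes in 50 µL portions, three minutes apart. She stirs for two hours, dialyzes overnight against cold Tris, and checks the pH. The attachment persists once the acid is gone.

Success means a Z-average a few tens of nanometers larger, one peak, and polydispersity near 0.2 or lower. The final zeta potential is uninformative here. These conditions rest on few formulations, so she should test several ratios against bare vesicles and gold alone.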